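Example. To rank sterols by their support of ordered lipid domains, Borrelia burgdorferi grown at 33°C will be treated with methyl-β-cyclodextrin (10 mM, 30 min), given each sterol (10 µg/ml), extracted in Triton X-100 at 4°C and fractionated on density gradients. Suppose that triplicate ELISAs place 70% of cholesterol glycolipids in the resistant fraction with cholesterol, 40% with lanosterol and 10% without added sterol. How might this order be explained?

I start with what cold Triton extraction relies on. It was developed on animal membranes, where cholesterol packs against saturated sphingolipid chains tightly enough to exclude detergent. Borrelia has no sphingolipids, so I wonder whether anything can play their part. It does have abundant cholesterol glycolipids, including an acylated form, along with free cholesterol and phospholipids carrying a good share of saturated chains. Those can form ordered phases, so the physical basis of the method is present.

A bacterium also has a cell wall, and I could imagine glycolipid looking resistant because it is trapped with insoluble cell bodies. But those are dense and should separate from floating membranes on the gradient. The 10% value without added sterol also suggests that any sterol-independent background is small beside a 60-point spread.

Then I consider the chilling. Cooling promotes order, and Triton can enlarge or induce domains, so 70% resistant at 4°C may well exceed the ordered share at 33°C. Yet every sample is chilled alike, and cold alone leaves only 10% resistant. To overturn the ranking, lanosterol would have to be the better ordering agent when warm and much the worse when cold. I see no structural reason to expect that.

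The shapes of the molecules predict the observed order. Cholesterol has a flat, smooth α face that packs closely against acyl chains. Lanosterol has two extra methyl groups at C4, beside its hydroxyl, and a 14α methyl protruding from that face, so it packs less well. Depleted cells given nothing have too little sterol left to sustain much order.

I therefore read the result as cholesterol supporting ordered domains strongly, lanosterol partially, and depleted membranes hardly at all, most likely because of these packing differences. The percentages rank that ability under the extraction conditions, without measuring the fraction of glycolipid in domains in living cells.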